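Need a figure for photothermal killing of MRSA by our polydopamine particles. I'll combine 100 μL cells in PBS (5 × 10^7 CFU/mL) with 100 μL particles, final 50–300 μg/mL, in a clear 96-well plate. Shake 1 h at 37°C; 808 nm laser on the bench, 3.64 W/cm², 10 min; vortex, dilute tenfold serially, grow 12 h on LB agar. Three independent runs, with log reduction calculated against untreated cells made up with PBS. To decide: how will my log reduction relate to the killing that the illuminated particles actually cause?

Plate counting against an untreated control works for freely dispersed cells whose survival is changed only by the treatment of interest. Here that requires the light alone and the particles alone to be nearly harmless, and the number of cells per colony-forming unit to stay about the same.

The laser is intense enough to deserve a calculation. Roughly 1.2 W falls on a 0.32 cm² well, but water absorbs only about 1% of 808 nm light over the 6 mm depth. That deposits roughly 8 J in ten minutes, enough to warm 200 μL by about 10°C with no heat loss, and realistically by a few degrees. Killing on this timescale needs around 50°C or more, well beyond that for a clear plate on the bench. MRSA also lacks a strong absorber at 808 nm, so direct photodamage should be slight.

Polydopamine is adhesive, so it might gather live cells into clumps that each give one colony. However, bare particles and staphylococci are both negatively charged in PBS, and the samples are vortexed and diluted. Mimicking even one log of killing would require a persistent tenfold increase in clump size, which is unlikely. Unmodified polydopamine should also have little dark toxicity in an hour at these doses.

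The measured log reduction should therefore closely reflect killing by the illuminated particles, increasing with concentration under these irradiation conditions. Laser-only and dark-particle wells would document this, and both should lie near the untreated count. Any dose yielding no colonies should be reported as exceeding the measurable reduction.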